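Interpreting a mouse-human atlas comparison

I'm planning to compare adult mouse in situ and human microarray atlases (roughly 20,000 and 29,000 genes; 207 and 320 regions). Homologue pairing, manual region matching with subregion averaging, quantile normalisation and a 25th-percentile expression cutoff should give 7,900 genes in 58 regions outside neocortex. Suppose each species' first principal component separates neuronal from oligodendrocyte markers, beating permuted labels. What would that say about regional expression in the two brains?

My first question is whether the trimming could manufacture or distort this axis. I'd retain roughly 40% of mouse genes and 27% of human genes, and 58 regions from 207 and 320. That sounds severe, but proportional retention would leave about 30 to 40 of every 100 markers, and abundant myelin and synaptic transcripts should survive the cutoff better than average. Dozens of covarying markers per class are ample, and none of the filters selects for their opposition. Averaging subregions blurs small nuclei, but myelin content plausibly still varies severalfold between brainstem and hippocampus, against noise of perhaps tens of percent. Chance correlations across 58 regions are only about 0.13 in size. Trimming could alter the variance explained, but is unlikely to create the same cell-type contrast twice.

I also wonder about measurement limits. In situ signal can saturate for abundant transcripts, but that would mostly flatten their gradients and weaken the separation. Quantile normalisation makes expression relative, which can sharpen an opposition, although a few hundred markers among 7,900 genes impose little constraint by themselves. Neither readily explains sorting by cell type on two different platforms.

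I would therefore conclude that, across these 58 regions outside neocortex, the leading axis of expression in both species contrasts neuron-rich with oligodendrocyte-rich tissue. The likeliest cause is varying cell composition and myelinated fibre content, although regulation within cells could contribute. To claim that the same regions occupy the same positions along it, I'd align the components' arbitrary signs and correlate their regional scores.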